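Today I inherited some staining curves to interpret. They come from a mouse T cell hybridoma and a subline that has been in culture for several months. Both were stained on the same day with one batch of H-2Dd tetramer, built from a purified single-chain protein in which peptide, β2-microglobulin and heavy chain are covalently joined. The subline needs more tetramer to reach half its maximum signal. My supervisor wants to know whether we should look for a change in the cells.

Curves shift like this when cells bind less avidly or a reagent is less active. The latter happens when empty H-2Dd/TAPBPR complexes get only an hour with peptide, because the chaperone survives washing and raises the EC50 two- to threefold. I would then load overnight at 4 °C with tenfold excess peptide and check that the TAPBPR band vanished. But our peptide is built into the protein, with no chaperone to displace, and both lines received the same batch. I will report lower apparent avidity and check surface receptor and CD8 levels.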